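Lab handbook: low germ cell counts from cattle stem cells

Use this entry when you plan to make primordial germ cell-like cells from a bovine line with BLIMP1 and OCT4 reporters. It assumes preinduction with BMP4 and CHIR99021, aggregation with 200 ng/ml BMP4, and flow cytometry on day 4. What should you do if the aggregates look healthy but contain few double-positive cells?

Test aggregates without BMP4 beside the usual dose.

1. Split one preinduced batch among zero, intermediate and 200 ng/ml. Further BMP4 can suppress induction after such a preinduction, though this is not established for cattle.
2. Gate BLIMP1 on undifferentiated cells and OCT4 on reporter-free cells. BMP4-free aggregates may induce best, so they are never negative controls.
3. Compare percentage and yield (positive fraction × live cells per aggregate), because you need both enrichment and numbers.
4. Keep added BMP4 if it wins. If zero wins, confirm SOX17, TFAP2C and OCT4 staining, repeat and switch.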